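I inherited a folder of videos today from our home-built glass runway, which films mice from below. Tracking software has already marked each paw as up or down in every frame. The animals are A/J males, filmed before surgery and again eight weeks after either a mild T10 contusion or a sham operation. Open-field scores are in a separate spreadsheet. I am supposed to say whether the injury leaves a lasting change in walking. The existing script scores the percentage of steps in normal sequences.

If I just run that script, I could call the injury harmless when it isn't. A/J mice manage only about half their steps in regular sequences before anyone operates, and their paw placement is already odd. That belongs to the strain, so changing the camera won't remove it. A mild lesion may add little to either measure.

I need to count which paws carry the animal. My primary outcome will be girdle support: 100 × frames with only the two forepaws or only the two hindpaws down / all analyzed frames. Frames with four paws down will give my secondary outcome.

I'll average at least three unbroken crossings per mouse per session, then compare injured and sham mice at eight weeks, with presurgery values as a covariate. The test will be two-sided. I'll also add speed, since dawdling alone puts more paws on the glass.

This ranking rests on limited CatWalk evidence, so I should verify some contacts by eye and confirm it on our rig. If gait looks unchanged while open-field scores stay low, I'll doubt my readout.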